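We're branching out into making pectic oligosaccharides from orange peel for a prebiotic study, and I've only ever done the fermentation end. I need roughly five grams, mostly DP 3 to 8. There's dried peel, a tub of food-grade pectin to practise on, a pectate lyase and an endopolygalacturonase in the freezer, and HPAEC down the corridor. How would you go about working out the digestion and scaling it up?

I'd use the endopolygalacturonase and stop it early, since the lyase leaves unsaturated ends. Practise on the pectin, washing out any added sugar with 70% ethanol. Demethylate it cold at pH 12 for an hour, then digest at 1%, pH 4.5 and 40 °C. Try three tenfold enzyme dilutions, boiling samples from 10 minutes to 4 hours, and choose by HPAEC.

Extract 300 g of peel at pH 2 and 80 °C for 90 minutes, precipitate with ethanol and demethylate. Recheck the timing, then digest about 30 g, allowing for losses.

Heat-inactivate quickly, remove large material with a 3 kDa membrane, then nanofilter to reduce salt and monomer, checking fractions before freeze-drying. Anion exchange gives a tighter cut if needed. Avoid acetate and citrate buffers, which would confound your fermentations.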